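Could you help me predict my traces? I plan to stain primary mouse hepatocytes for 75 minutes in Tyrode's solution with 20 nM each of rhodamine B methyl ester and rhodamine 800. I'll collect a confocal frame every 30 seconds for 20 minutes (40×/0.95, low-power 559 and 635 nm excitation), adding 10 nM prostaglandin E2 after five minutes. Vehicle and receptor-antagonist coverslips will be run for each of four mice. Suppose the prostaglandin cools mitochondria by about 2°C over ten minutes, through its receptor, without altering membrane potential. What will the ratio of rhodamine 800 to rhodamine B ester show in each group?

Your ratio relies on both cationic dyes staying in mitochondria while rhodamine B ester brightens on cooling and rhodamine 800 changes little. Rhodamine thermometry is best characterised in solutions and cultured cells with modest drug-handling capacity, whereas hepatocytes are rich in esterases and efflux pumps. These could alter dye levels, but the ester is sterically hindered, and 75 minutes of loading should bring uptake and loss near balance. Keep both dyes in the bath and in the addition. Any remaining drift should be shared across groups.

Unequal bleaching could also move the ratio, and it would need to reach a few percent to rival your signal. About forty low-power frames, with dye available for exchange, are unlikely to do that. It would also show during baseline and in vehicle, rather than beginning with prostaglandin.

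Expect the prostaglandin trace to start falling after the five-minute addition and level off around minute fifteen, because the denominator brightens. At roughly 2–3% per degree, the fall should be about 4–6%, and it should persist while the mitochondria stay cool. Vehicle and fully blocked antagonist coverslips should remain near baseline, apart from any slight shared drift.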